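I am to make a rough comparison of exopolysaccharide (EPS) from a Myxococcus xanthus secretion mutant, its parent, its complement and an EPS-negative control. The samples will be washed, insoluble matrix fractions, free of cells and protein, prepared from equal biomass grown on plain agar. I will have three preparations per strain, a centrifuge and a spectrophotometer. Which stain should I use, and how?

Congo red comes to mind, but a label can injure what it is supposed to describe. Certain genetic labelling in flies apparently shortens the neurons being traced, possibly through toxicity. Likewise, Congo red at 20–30 µg/mL can inhibit envelope mutants, producing pale spots that complementation rescues even when EPS is normal. For growing spots, I would compare plating efficiency with and without dye, and stain with calcofluor white and trypan blue.

That trouble needs living cells, though, and my tubes will contain none. All the EPS will have been made before any dye arrives, so the mutant's tolerance cannot matter.

I'll use ordinary Congo red binding. I'll mix equal shares of each preparation with the same dye solution, incubate them equally, pellet the matrix, and measure how much dye has left the supernatant relative to a dye-only tube.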